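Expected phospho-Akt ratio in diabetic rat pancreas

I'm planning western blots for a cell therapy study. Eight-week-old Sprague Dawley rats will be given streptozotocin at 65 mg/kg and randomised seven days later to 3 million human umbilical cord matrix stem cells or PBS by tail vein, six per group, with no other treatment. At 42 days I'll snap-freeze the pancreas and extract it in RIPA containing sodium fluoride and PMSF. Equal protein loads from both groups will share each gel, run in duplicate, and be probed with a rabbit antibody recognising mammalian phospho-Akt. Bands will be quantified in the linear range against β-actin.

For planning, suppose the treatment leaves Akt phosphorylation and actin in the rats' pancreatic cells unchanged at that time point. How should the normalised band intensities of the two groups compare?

The obvious expectation is that the two groups will have about the same phospho-Akt to β-actin ratio. If neither signal changes in the rat cells, equal loads measured in the linear range should give a treated to control ratio near 1.

What could undo this is the human cells themselves. Akt is highly conserved, so the antibody will detect human phospho-Akt too, and any stem cells lodged in the pancreas will be extracted along with the rat tissue. To raise the band noticeably, however, they would have to supply an appreciable share of the phospho-Akt in the lysate.

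The numbers are far short of that. A rat pancreas weighs roughly a gram and contains several hundred million cells or more. Even if all 3 million injected cells settled there and survived, they would make up about 1% of the cells at most. In practice, cells given by tail vein lodge mainly in the lungs, and most are cleared within days, particularly human cells in a rat without immunosuppression. Suppose, generously, that 1% of the dose remained in the pancreas at 42 days. Those 30,000 cells would be roughly 0.01% of the total or less. Even with ten times as much phospho-Akt per cell as their neighbours, they would add only about 0.1% to the signal. Western blots commonly vary by something like 10–20% between replicates, so that contribution would be invisible. The groups also share the same extraction and gels, so handling should not favour either one.

The obvious expectation therefore holds. The normalised intensities should be indistinguishable, with a ratio of about 1 and overlapping scatter among the six rats in each group.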